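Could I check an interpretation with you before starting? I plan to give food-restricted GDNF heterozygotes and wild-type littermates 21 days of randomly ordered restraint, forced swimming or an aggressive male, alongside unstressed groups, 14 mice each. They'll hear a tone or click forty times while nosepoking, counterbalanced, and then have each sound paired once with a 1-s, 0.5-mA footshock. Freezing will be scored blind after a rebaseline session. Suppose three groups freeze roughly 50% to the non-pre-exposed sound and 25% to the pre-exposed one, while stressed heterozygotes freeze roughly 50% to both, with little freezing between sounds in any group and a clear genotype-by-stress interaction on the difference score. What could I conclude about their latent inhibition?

Latent inhibition is measured within each mouse here: both sounds get the same shock, so the gap between them reflects pre-exposure. Might stressed heterozygotes simply react more strongly to that shock? That should raise freezing to the non-pre-exposed sound too, yet they sit at 50% like everyone else, with plenty of room to go higher. They also freeze little between sounds, so general fearfulness doesn't fit. Only their response to the pre-exposed sound has changed.

With counterbalancing, blind scoring and a clear interaction, you could conclude that chronic stress abolishes detectable latent inhibition in GDNF heterozygotes, while it survives either this stress or the genotype alone.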